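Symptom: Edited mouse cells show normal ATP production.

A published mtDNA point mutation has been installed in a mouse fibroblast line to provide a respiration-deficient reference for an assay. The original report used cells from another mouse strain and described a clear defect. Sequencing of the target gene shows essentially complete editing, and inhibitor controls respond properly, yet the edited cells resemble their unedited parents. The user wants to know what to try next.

Possible cause: The two cell lines may differ elsewhere in their mtDNA. A variant that is harmless alone can determine whether a mutation does damage. In flies, CoI T300I is lethal at high temperature with CoIII leucine 109 but essentially harmless with proline. Re-editing the same cells or resequencing the target would miss such a dependence.

Action:

1. Sequence the whole mtDNA coding region of your own culture and compare it with the original mutant or its parent. Do not rely on strain names.
2. If they differ, remake the mutation in cells with the original mtDNA, or the closest match carrying any known required variant.
3. Confirm the edit, the background variants and homoplasmy.
4. Pilot ATP production against unedited parents under the published conditions before adopting the reference.

The evidence comes from one interacting pair in flies, so this explanation is only a candidate in mice. Test it by comparing both mitochondrial backgrounds, with and without the edit, in one nuclear background. If the mtDNAs already match, examine nuclear differences and culture conditions.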